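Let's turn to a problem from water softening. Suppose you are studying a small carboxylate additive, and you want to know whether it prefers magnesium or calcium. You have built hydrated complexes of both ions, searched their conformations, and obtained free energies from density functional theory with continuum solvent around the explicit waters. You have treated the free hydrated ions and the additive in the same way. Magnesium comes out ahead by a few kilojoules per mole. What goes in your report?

Some of you will recognize the size of that gap. In classical simulations, we often multiply charges by 0.8 to mimic electronic screening. Do that to both metals and you can underbind calcium, handing magnesium a false lead of around three kilojoules per mole. In that setting, you would calibrate each ion against acetate before comparing them.

But look at where our energies came from. We calculated the electron density, and it adjusted around each metal. Nobody assigned a scaled charge, so there is no scaling factor to retune.

Go ahead with the normal analysis. For each metal, write a balanced binding reaction, including any released water, and subtract the reactants' free energies from the products', using consistent standard states. Then subtract calcium's binding free energy from magnesium's. A negative answer favors magnesium.

Report that number with your functional, basis set and solvent model. As with any quantum calculation, see how much it moves when you change those choices. A gap this small can easily lie within that spread, and if it does, say so.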